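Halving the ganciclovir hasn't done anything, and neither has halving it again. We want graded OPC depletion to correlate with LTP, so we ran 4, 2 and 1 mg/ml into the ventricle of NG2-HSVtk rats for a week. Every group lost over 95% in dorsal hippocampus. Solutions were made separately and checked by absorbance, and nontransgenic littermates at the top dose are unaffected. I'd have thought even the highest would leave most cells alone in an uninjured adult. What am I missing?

All three doses are probably saturating over a week, because the resting division rate doesn't limit how many OPCs you kill. When some die, their neighbours divide to replace them and become vulnerable in turn. At high doses, this appears fast enough to remove most hippocampal OPCs in one day and virtually all in two. Lower doses can simply reach the same endpoint later. That speed may not hold in every line or setup, so check it with early counts in your rats.

Even 1 mg/ml is about 4 mM in the pump, while TK-expressing cells are typically killed at low micromolar concentrations, so a fourfold range can stay on the plateau despite dilution in the brain. Your absorbance checks and littermates make preparation errors and nonspecific toxicity unlikely. Just confirm that vehicle-treated transgenics have normal counts and that PDGFRα cells disappear along with NG2.

I would try these approaches in order:

1. Shorten the exposure. Give 1 mg/ml for 12 hours or 1, 2 or 3 days, with three or four rats per group and primed pumps. Count at the interval you'll use for recording, because death can continue after the drug stops. If 12 hours is already too much, try a single injection.

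2. Lower the dose in much larger steps. Try 0.3, 0.1, 0.03 and 0.01 mg/ml at the same flow rate, sampling early as well as at a week. This keeps the timing matched, but the transition may be steep and variable, and you may get a smaller empty zone instead of even thinning.

3. Use repopulation if neither gives stable intermediate values. Deplete fully, stop the drug and record after about 3, 7, 14 and 21 days. This should give a range of densities, although newly generated OPCs may behave differently and recovery time becomes a confound.

For the LTP analysis, fix each recorded slice and count OPCs around the recording site, since depletion varies with distance from the ventricle and is stronger on the infused side. Use that measured density as the predictor, with rat as a random effect. Include time-matched vehicle transgenics and drug-treated littermates, and check input/output curves, NeuN and Iba1. Inflammation and substantial hippocampal neuron loss can follow even slow OPC ablation, so stain your existing sections first. Either could alter LTP, and your nontransgenic controls wouldn't reveal that.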